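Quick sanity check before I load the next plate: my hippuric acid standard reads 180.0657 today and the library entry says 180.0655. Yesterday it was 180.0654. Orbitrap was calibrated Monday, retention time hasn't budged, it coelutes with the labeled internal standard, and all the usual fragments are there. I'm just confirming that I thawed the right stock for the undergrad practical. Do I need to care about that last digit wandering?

No, you don't need to care about it, so go ahead and load the plate. Today's reading is about 1.1 ppm above the library value and yesterday's was about 0.6 ppm below it. Both are comfortably within the roughly 3 ppm expected of an externally calibrated Orbitrap, and 180.0655 is the correct value for protonated hippuric acid.

The fourth decimal place moves because small changes in temperature and in the number of ions in the trap slightly shift the measured frequency. At this mass, one step in that digit is only about half a ppm, so a few steps either way is ordinary scatter. There is no reason to recalibrate ahead of your usual schedule.

You also thawed the right compound. Accurate mass, unchanged retention time, coelution with the labeled internal standard and the usual fragments together are as convincing as routine LC-MS identification gets.

For the practical, an extraction window of 5 ppm either side, or 180.0646 to 180.0664, will capture the peak without the students losing it to normal variation. If any of them ask why their number doesn't match the library exactly, your two readings make a handy example for calculating ppm error: subtract the theoretical mass from the observed mass, divide by the theoretical mass and multiply by a million.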